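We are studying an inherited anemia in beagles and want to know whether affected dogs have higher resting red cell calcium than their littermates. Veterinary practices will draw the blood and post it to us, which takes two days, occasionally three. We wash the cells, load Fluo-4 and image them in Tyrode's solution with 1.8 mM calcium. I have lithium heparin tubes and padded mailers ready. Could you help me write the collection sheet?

Those days in an uncooled mailer matter most. Warm red cells deplete their glucose and ATP and become leaky to calcium, so they read high in your buffer. Heparin leaves plasma calcium intact, but preserving fuel and membranes appears more important.

Have the practices fill citrate-phosphate-dextrose-adenine (CPDA) tubes to the mark, refrigerate promptly and ship at about 4°C, padded away from the cold packs. Chelation barely alters the fresh baseline in human cells, and CPDA gives some protection if cooling fails. Plain citrate lacks its nutrients. Each box needs identically handled blood from a healthy dog.

Wash and load with glucose and calcium present. Restoring calcium can cause a brief overload, so run a time course and always image at one time on the plateau. Check hemolysis, since the abnormal cells may burst first.

The evidence is limited, comes from human blood and is mixed between laboratories. First test affected and healthy dogs fresh and after 24, 48 and 72 chilled hours with occasional shaking. Divide by each dog's fresh reading, and allow only delays with drift well below your expected difference.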